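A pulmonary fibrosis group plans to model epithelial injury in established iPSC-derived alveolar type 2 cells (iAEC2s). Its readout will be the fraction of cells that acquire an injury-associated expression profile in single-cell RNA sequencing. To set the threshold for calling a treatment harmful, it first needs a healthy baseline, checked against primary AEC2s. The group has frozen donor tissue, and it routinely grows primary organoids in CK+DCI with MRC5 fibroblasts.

The usual approach gives both populations the same feeders for the same time, but shared conditions cancel only when both respond alike. For any gene, we can write:

Observed gap = underlying gap + culture effect on iAEC2s − culture effect on primary cells.

Consider feeders first. Primary cells need fibroblasts in CK+DCI. In iAEC2s, a week with MRC5 lowers SFTPC and sends a subset into a KRT17-positive, KRT5-negative transitional state. Matching feeders thus widens the gap and puts injury-like cells into the healthy baseline, inflating the threshold. It follows that the iAEC2s should stay feeder-free.

Now consider time. iAEC2s reach confluence about three times sooner and accumulate KRT8 and KRT17 with longer culture. Similar confluence on a shared capture day therefore requires staggered starts. This gives the procedure.

1. At day −21, seed 5,000 sorted, unpassaged primary AEC2s and 50,000 MRC5 per 24-well insert in 100 µL of 1:1 Matrigel and medium.
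2. At day −7, plate iAEC2s alone in droplets at 400 cells/µL. Control for format with feeder-free inserts holding 10,000 cells in 100 µL of the mixture.
3. Feed CK+DCI every other day, with 500 µL beneath inserts.
4. At day 0, also isolate uncultured AEC2s from the same donors, which reveals the culture effect on primary cells.
5. Sort and capture live cells, selecting EPCAM-positive cells from cocultures. Any SFTPC reporter should typically exceed 95% positivity in the iAEC2s, but gating on it would hide drift.
6. Calculate Pearson correlations over about 3,000 variable genes, and score maturation within cell cycle phases.
7. Take the baseline from the fraction of feeder-free iAEC2s with low SFTPC and high KRT17, KRT8 and CLDN4.

The remaining gap still mixes origin with feeders and duration. The fibroblast effect has limited support across lines and media, and the timings are approximate, so pilot growth rates and the one-week SFTPC and KRT17 response first.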